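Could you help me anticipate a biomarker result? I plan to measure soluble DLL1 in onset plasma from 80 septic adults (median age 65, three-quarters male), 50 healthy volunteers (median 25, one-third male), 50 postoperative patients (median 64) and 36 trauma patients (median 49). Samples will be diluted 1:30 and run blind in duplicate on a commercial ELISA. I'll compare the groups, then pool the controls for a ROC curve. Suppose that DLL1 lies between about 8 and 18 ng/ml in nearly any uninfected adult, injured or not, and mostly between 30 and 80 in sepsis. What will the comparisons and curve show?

Your healthy volunteers are forty years younger than the septic patients and more often female, so it is natural to ask whether age or sex could produce the gap. To do that, they would have to push uninfected older men to 30 ng/ml or more. On your supposition, nearly all uninfected adults lie between 8 and 18, so any demographic effect fits inside that band and cannot explain a roughly fourfold difference. The postoperative group, with a median age of 64, also gives you a comparison at almost the same age.

The three control groups will therefore overlap heavily, with at most small differences among them, and sepsis will be far higher than each, with very small p values. Against the 136 pooled controls, the ROC curve will hug the upper left corner, with an area of roughly 0.97 to 1.0, depending on how many septic patients fall into the control range. A cutoff of around 20 to 25 ng/ml should separate the groups almost completely.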